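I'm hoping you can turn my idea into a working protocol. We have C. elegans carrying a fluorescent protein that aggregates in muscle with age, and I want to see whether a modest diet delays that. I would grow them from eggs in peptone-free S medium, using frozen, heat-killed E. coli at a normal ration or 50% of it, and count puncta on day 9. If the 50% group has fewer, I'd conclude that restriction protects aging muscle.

A low puncta count could get credited to healthier aging in worms that never became adults. Halving a sufficient ration of heat-killed E. coli in liquid can stop larvae in dauer, even though live food takes around a 30- to 40-fold dilution to do so. This is bench knowledge with no documented dilution curve behind it. The narrow margin concerns HT115(DE3), and with another food strain you should assume no spare food until you have checked. Build the protocol around restricting adults.

1. Prepare the full ration. Freeze and thaw the pellet, hold it at 80°C for 1 hour, and resuspend in S medium to 9 × 10^9 cells/mL. Use 1.55 mL per well in 12-well plates at 20°C and 135 rpm, replacing the food every 3 days.

2. Establish that your line matures on it, if you don't already know. Seed three wells with 25–50 synchronized eggs apiece. If you ever want to restrict larvae, run three half-ration wells alongside. Count adults on days 3–5, before the next generation matures, and confirm dauers by their survival in 1% SDS. A reduced ration that yields adults is cleared for that batch of food.

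3. Expect adults on the full ration, which supports wild type and several mutants. If your line stalls, try increasing it. Another thing to try is rearing on live bacteria and moving adults to killed food, watching for live cells carried across.

4. Raise the whole experimental cohort on the proven full ration, and confirm adulthood at about 72 hours. This step matters most, because an adult cannot enter dauer.

5. Keep a fully fed comparison group, since it is unsettled whether a particular dilution prolongs adult life or starves the animals. Wash the adults, divide them between 100% and 50% food, and count puncta in those same animals on day 9.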